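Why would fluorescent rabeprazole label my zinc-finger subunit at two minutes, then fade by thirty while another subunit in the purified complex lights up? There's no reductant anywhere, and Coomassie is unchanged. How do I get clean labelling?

Most likely the label is migrating. Rabeprazole forms disulfides with cysteines, and zinc sites can promote its activation, so the finger may react first and then pass the label to a neighbouring thiol. That exchange needs no added reductant and can continue in SDS.

Alternatively, the finger loses its adduct by forming an internal disulfide, while free probe slowly labels the second subunit independently.

To distinguish them, label for two minutes, spin-desalt, and sample over thirty minutes. If the second band still rises, that supports transfer. If the first fades alone, the second needed free probe.

For clean labelling in either case, add N-ethylmaleimide (NEM) before the probe, since a late quench cannot undo exchange. It caps free thiols, while zinc-bound cysteines largely resist it and still capture rabeprazole.

1. Pretreat with fresh NEM for ten minutes and leave it in. Some fingers are less well protected, so compare 0, 1, 10 and 50 mM and use the lowest giving sharp, selective labelling.
2. Start with one to two equivalents of freshly diluted probe at pH 7.4, since acid encourages indiscriminate activation.
3. Keep the pulse short. Compare 30 seconds, one minute and two minutes, on ice and at room temperature.
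4. Add nonreducing sample buffer containing 20 mM NEM, skip heating, and run and scan immediately.

Include a sample denatured with 1% SDS and 2.5 mM EDTA and blocked with NEM before adding probe, which should stay dark. If the signal still moves, quench with cold 10% TCA, wash the pellet with acetone, and redissolve in buffered SDS with NEM. Desalt before that quench, because acid activates leftover probe.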